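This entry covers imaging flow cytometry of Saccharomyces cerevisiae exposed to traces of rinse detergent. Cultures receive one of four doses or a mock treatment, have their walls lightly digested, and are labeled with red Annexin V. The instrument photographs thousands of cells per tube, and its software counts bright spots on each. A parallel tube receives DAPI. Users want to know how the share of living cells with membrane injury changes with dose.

Spots arise wherever phosphatidylserine faces outward, which includes both wounds and normal bud scars. Roughly half of growing cells have scars, and dosing can shift that share, so mock subtraction is unreliable.

1. Add Calcofluor white after Annexin V, because the red channel alone cannot identify scars.
2. Confirm that your optics resolve chitin rings throughout the cell. Otherwise, use microscope stacks, since classification depends on shape.
3. Mask Annexin V signal on rings, but retain signal on chitin spots. Wounds collect chitin too, so masking all Calcofluor signal erases damage.
4. Gate lysed and uniformly bright cells separately, as they may be dead. For each tube, report the percentage of cells with a spot outside scars.
5. Inspect the mock gallery to see whether spots mostly occupy rings, because evidence for scar staining is limited.
6. Give undigested cells DAPI for 15 minutes with nothing, detergent, 20 mM EGTA, or both. Calcium-dependent resealing appears to hide most wounds from dye. High uptake only with both supports wounding, although EGTA may also sensitize cells.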